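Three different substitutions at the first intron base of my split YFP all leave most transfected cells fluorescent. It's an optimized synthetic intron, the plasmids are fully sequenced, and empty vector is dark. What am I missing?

Most likely the mutants still splice. With consensus flanks (G before the GT, AAGT or GAGT after), one donor change often leaves a plasmid reporter on, probably because U1 still pairs. Change both donor bases, say GT to AC, or one plus a flank, and confirm it goes dark in your cells.

Before recloning, translate the unspliced sequence. If the intron is a multiple of three with no in-frame stop, it can simply become a loop that YFP tolerates at the split. In that case, add an early in-frame stop and a frameshift within the intron.

A nearby cryptic donor would also give the same result with all three substitutions. Remove any you confirm, using silent changes if it is exonic. Less likely, a downstream start codon produces the second fragment separately and the halves complement, in which case remove that start.

To distinguish these, run RT-PCR across the intron on DNase-treated RNA, with parent and no-RT controls. Sequence the products, since a junction shifted by three or six bases looks normal on a gel. A normal junction means the mutant donor works and a shifted one means cryptic splicing, while only unspliced message points to readthrough or complementation.

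Also compare median brightness with the parent using tenfold less plasmid. A small leak can make most transfected cells positive, and if the mutants are much dimmer, lower expression or single-copy integration may be enough. If even the double mutant stays on, try a weaker natural intron.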